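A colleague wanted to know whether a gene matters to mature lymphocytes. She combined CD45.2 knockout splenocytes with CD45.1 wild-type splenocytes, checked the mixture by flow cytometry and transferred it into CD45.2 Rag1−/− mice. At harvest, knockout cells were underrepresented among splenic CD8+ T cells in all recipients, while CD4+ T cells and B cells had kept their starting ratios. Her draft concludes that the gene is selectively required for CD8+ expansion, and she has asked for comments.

The conclusion does not yet follow, because two wild-type donors can produce the same pattern. In these hosts, CD45.1 CD8+ cells can end up two to ten times as abundant as their CD45.2 competitors. The other lineages escape this bias, so their balance cannot vouch for the CD8+ comparison. Agreement among recipients is also expected of a reproducible bias.

She should repeat the experiment with a parallel arm in which wild-type CD45.2 littermates replace the knockout donors. Both arms need the same competitor preparation, host strain, sex, cell dose and harvest day. Each lineage in each recipient is scored as log2 of its output CD45.2/CD45.1 ratio over its input ratio. The gene effect is the knockout mean minus the littermate mean, with a confidence interval from an analysis blocked by experiment. She cannot borrow a correction, since the bias is variable and thinly documented.

For now, the draft should say that the CD8+ skew is confounded with congenic background and that the other lineages showed no detectable effect. Any claim about expansion also needs absolute counts and measurements of division and death.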